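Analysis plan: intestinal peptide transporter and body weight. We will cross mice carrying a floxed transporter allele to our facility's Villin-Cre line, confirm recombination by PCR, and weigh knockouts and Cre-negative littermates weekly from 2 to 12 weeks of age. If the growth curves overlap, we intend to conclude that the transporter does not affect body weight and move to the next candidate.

Interpreting overlapping curves requires complete deletion, which PCR cannot show. In mouse intestinal epithelium, complete Lsd1 deletion with Villin-Cre JAX 021504 impairs weight gain and usually causes diarrhea, yet patchy knockouts can look healthy. This transporter may behave differently, so we will stain small intestine and colon for it, alongside Cre-negative littermates, looking for undeleted patches. Because results differ between labs, we will compare weight and stool in small, concurrent cohorts made with our driver and a fully deleting one, each with littermate controls. The main analysis will use animals from a driver that staining shows deletes completely.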